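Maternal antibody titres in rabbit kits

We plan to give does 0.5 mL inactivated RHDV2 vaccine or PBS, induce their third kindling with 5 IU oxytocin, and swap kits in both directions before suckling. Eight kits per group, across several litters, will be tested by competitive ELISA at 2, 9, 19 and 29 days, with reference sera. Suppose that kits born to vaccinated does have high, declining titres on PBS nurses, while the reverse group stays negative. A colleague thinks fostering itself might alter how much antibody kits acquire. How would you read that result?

The key detail is that the kits were swapped before suckling. Those born to vaccinated does never drank an immune doe's milk, yet they have high titres, so they must have acquired the antibody before birth. That fits rabbit biology, in which maternal IgG crosses mainly through the yolk sac in late gestation. The steady decline is what passive antibody does as it is broken down and diluted by growth.

Could fostering have produced this pattern? Moving a newborn might delay a feed or reduce its milk intake, but it cannot alter a transfer that has already happened, or supply RHDV2 antibody from a seronegative nurse. Both groups were also moved, so handling does not distinguish them. The only opening for your colleague's concern is in the reverse group, where poor early suckling might conceal uptake from milk. To hide a major route, however, fostering would have to nearly abolish uptake in all eight kits across several litters. These kits must have suckled to survive, and they are negative from day 2 through day 29. A modest reduction in intake would give lower titres, and would hardly turn a substantial transfer into none.

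I would read the result as showing that the kits' circulating maternal RHDV2 antibody is acquired before birth, with no contribution from milk detectable by this ELISA. Fostering does not undermine that conclusion.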